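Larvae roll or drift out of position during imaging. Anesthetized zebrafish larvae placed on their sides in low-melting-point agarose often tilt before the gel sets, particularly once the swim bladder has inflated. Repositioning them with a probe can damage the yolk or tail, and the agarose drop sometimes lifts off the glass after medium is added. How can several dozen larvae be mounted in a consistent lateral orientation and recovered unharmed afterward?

Let shaped slots hold the larvae for you. Cast 1.5 to 2% agarose in embryo medium under a printed mold with rows of larva-sized slots designed for side views. For an inverted microscope, cast it in a glass-bottom dish with a floor thin enough for your working distance.

Anesthetize in 160 to 200 mg/L buffered tricaine, pipette one larva into each slot, and draw off most of the liquid so the swim bladder can't float it. Nudge with a hair loop or soft nylon line until the eyes are superimposed. Add a little 0.8% low-melting-point agarose with tricaine, cooled to about 35°C, working five or six larvae at a time so none dry out.

To prevent lifting, start with clean, dry glass and run the agarose bed to the dish wall. Let the overlay set for ten minutes, then add medium with tricaine gently at the edge.

Afterward, peel the agarose away from each larva under fresh medium, flush it free with a wide-bore pipette, and transfer it to a numbered well. Swimming should resume within minutes.

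Without a mold, cast grooves using glass capillaries or fishing line about 0.5 mm across. For quick stereoscope pictures, 3% methylcellulose is simpler, since it allows repositioning and rinses off.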